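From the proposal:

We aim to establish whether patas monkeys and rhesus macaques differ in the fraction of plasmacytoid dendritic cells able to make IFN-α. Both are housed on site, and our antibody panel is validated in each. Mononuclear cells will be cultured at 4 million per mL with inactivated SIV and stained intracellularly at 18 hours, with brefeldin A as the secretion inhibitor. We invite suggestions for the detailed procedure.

Reviewer's comments: Antibody cross-reactivity would ordinarily head my list, but your validation disposes of it.

What remains is that a single overnight value must represent two responses that may last for different lengths of time. When an effect rises and clears quickly, a measurement that opens late records mainly its aftermath. Those who grow blood from dog stem cells meet this problem: the progenitors can appear and vanish days before human protocols would collect them, for reasons still unknown.

Your measurement opens when secretion is stopped. If patas cells finish early, allowing eight hours for the response to build would undercount them, and you would report reduced capacity where the difference was in duration.

I don't know the patas kinetics, but sooty mangabeys give grounds for checking. Their induction is already strong at 2 hours and declines sooner than that of macaques. Please specify brefeldin A at 10 µg/mL, provisionally 2 hours after stimulation in both species. Process all blood immediately, since delay may impair mangabey responses and could matter here too. In a pilot, follow unblocked mRNA at 2, 4, 8 and 18 hours and compare 2-, 4- and 8-hour blocks on one draw. Then fix a common block time early enough for whichever species stops first.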